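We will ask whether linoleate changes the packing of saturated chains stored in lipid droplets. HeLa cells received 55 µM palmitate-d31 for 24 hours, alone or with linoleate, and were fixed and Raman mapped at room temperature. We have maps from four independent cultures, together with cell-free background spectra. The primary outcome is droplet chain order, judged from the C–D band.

The customary calibration would use dried palmitic acid-d31/oleic acid blends. We will not use them, because palmitate-loaded droplets can be more ordered than the liquid blends, and palmitic-rich blends also fail to match, probably through incomplete mixing.

Our standards will be deuterated dipalmitoylphosphatidylcholine (DPPC-d62) mixed with dioleoylphosphatidylcholine (DOPC), which span nearly the whole cellular range. We will dry chloroform solutions on calcium fluoride at DOPC/DPPC-d62 ratios of x = 0–8, in half steps. About ten positions per spot must agree, and overlays must show that the series reproduces both treatments.

References will be cropped to 2000–2300 cm⁻¹, slope-corrected and normalized. Piecewise cubic Hermite regression at each wavenumber ν, with knots at 0, 2, 4, 6 and 8, will give y(x). After masking weak pixels, we will fit αy(x) + βb + γν + δ by least squares, with b the background and α, β ≥ 0.

We will compare culture medians of x as an order index. Palmitate-only droplets should lie near zero. Those peaking below pure DPPC-d62 will be reported as out of range.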